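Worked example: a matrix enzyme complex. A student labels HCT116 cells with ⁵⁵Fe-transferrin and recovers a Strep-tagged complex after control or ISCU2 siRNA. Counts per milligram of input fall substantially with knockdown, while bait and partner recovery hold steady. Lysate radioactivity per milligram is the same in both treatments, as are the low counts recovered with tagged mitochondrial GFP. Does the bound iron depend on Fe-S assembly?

Yes, the usual reading applies. ISCU2 depletion misleads when it drives extra iron uptake and that iron contaminates the resin, masking cluster loss. One then depletes the ligating subunits instead. Here, lysate iron and control-resin counts are both unchanged, so that interference is absent.

Subtract the GFP background from each normalized count and compare treatments. The fall, with protein recovery preserved, supports an Fe-S cluster, although identifying its type requires spectroscopy or a structure. Laboratories report mixed experience with this knockdown, so repeat both checks whenever the cells or purification change.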